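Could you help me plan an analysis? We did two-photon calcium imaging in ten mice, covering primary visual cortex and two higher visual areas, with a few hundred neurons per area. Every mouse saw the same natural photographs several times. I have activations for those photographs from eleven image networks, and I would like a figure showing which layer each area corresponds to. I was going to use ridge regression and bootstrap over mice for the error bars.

Your neurons and each layer respond to partly overlapping image features. Regression can suppress a layer's unshared features, while representational similarity analysis (RSA) keeps them in the comparison. Your error bars could thus be tiny around a layer that RSA would never choose. Here is what I would do.

1. Run your cross-validated regressions, taking each area's median best layer over neurons in each mouse.
2. Add RSA. Calculate one minus the Pearson correlation between population responses for all photograph pairs, choose the layer whose dissimilarities give the highest Spearman correlation, and score it on held-out photographs.
3. For networks beating a Gabor filter baseline, average (index − 1)/(layers − 1) across mice.
4. Most importantly, correlate these depths between metrics across network-area pairs, and compare that with each metric's correlation between two sets of five mice. Weak replication means noise. Strong replication with much weaker cross-metric agreement means more mice probably won't help. This caution comes from auditory fMRI, so let this check establish its size for you.
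5. Test area ordering under each metric with paired signed-rank tests across networks, and check that weight permutation abolishes it.

Give your figure one panel per metric, and claim only what both show, even if that is just an ordering.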